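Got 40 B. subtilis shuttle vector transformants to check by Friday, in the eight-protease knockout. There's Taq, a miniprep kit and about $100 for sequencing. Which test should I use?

Shortlist by colony PCR, confirm by miniprep and digest, then sequence two or three. PCR alone isn't enough if your host is WB800 or WB800N. Both carry chromosomal bla, ColE1 origin and cat sequences, so a shuttle vector can recombine there and give resistant, insert-positive clones without free plasmid. Even untransformed cells should give bla and ColE1 bands. KO7-derived hosts lack these remnants.

Choose vector primers flanking the insert, so empty vector gives a short band and a failed reaction gives none. For inserts above about 3 kb, pair a vector primer with an insert primer to get a 0.5 to 1 kb product.

Bacillus lyses poorly, so prepare the template first. Patch each colony onto a numbered selective plate, suspend a pinhead of fresh cells in 30 µL of water, heat at 95 °C for 10 minutes, freeze, heat again and spin. Use 1 µL of supernatant per 20 µL reaction. Run 30 to 35 cycles, annealing about 5 °C below primer Tm and extending for 1 minute per kb. Include your original plasmid, untransformed host and water as controls.

Try eight colonies first, which tests the lysis and may give you all the positives you need. If only the plasmid control amplifies, treat the cells with 1 mg/mL lysozyme for 15 minutes at 37 °C before heating, and try a tenfold template dilution.

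Miniprep six positives (any six clones if you lack primers) and the untransformed host. Add lysozyme at 2 to 5 mg/mL to the resuspension buffer for 30 minutes at 37 °C, and expect modest yields. Run uncut and digested DNA beside the original plasmid, and keep clones showing free plasmid and every expected fragment, both absent from the host. If yields are too low, recover the plasmid through E. coli, though that's weaker evidence.

Send cleaned PCR products covering the insert and both junctions for Sanger sequencing by Wednesday. At roughly $5 to $8 a read, you can afford a dozen or so. Taq is fine here because its scattered errors rarely show when you sequence the product directly.

Whole-plasmid sequencing, usually $15 to $20 a sample, is better for long inserts or suspected backbone rearrangements, and can replace the digest if you lack enzymes. Freeze glycerol stocks of the confirmed clones while you wait.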